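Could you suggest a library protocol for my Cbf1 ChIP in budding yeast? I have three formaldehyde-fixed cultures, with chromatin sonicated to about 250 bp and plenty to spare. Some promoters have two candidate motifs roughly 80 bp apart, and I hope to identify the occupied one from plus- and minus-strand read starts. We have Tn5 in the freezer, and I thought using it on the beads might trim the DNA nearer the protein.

Use a ligation library for this question. Your sonicated ends already flank Cbf1, with plus-strand starts on the left and minus-strand starts on the right. On-bead Tn5 tends to blur that arrangement by placing both kinds on both sides, and it can select longer molecules. You would probably lose resolution.

Shear shorter if you can do so consistently. After the pulldown, elute, undo the crosslinks and purify. Repair and A-tail the ends, join adapters with T4 DNA ligase, and index by PCR. Remove dimers while saving short inserts, then sequence both ends.

Begin with one culture, since the supporting evidence spans only a few factors. Plot starts around strong, solitary motifs at 200 bp and 2 kb scales. Subtract background, add the left-side plus starts to the right-side minus starts, and divide by all starts. You want nearly 1, as 0.5 means no separation.

Call each position halfway between the strand modes. If replicate scatter and errors at solitary motifs cannot distinguish 80 bp, report those pairs as unresolved and consider ChIP-exo.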